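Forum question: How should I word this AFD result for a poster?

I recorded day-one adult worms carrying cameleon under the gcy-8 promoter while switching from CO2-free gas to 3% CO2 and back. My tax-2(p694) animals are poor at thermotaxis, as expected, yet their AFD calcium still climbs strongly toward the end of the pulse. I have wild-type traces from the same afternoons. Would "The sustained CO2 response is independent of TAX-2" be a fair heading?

Best answer: No, because p694 deletes promoter sequence and can spoil behavior without acting as a null in AFD. That climb grows in p694 yet disappears in the true null, ot25. Put your sensor into ot25 and record both mutants. Measure the fractional ratio change for the early dip, the climb and the spike after CO2 withdrawal individually, because some response survives in each strain. Let the null decide what requires TAX-2. Expect faint ot25 cells, as gcy-8 expression needs tax-2. Use longer exposures with matched controls, and check that a normal climb would exceed your noise.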